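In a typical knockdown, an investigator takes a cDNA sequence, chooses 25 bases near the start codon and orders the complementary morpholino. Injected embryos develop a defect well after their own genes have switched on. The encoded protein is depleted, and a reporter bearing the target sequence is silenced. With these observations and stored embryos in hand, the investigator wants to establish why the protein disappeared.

Protein output depends on two factors:

output = amount of correctly spliced mRNA × translation per message.

A western reflects their product. An intronless reporter shows that the second factor can fall, but says nothing about the first. The first therefore needs its own measurement, which can be worked out as follows.

First, restore what the cDNA omits. Place the target on the genome, using genomic PCR if needed, and count uninterrupted matches on either side of any junction. A divided target can still cause intron retention when only a dozen or so bases pair with the precursor. Support for this is limited, and it does not imply that short matches far from splice sites act. An undivided target in an internal exon can cause skipping, including at the start codon or in the 5′ UTR.

Second, turn those outcomes into lengths. Choose RT-PCR primers in exons bracketing the junction or the entire targeted exon. For normal product S, intron I and exon E, retention yields S + I and skipping yields S − E. Use embryos given the dose that causes the defect, and expect some S to remain if inhibition is partial. When I is large, include a primer within the intron.

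Third, recognise that S + I also arises from genomic DNA and unprocessed RNA. DNase treatment and a blank reaction lacking reverse transcriptase exclude the former. Enrichment over control-injected siblings distinguishes retention from the latter. Sequence the product and inspect it for premature termination codons.

Fourth, estimate the first factor directly. Nonsense-mediated decay can erase abnormal transcripts, so measure S against a reference transcript in both groups. The treated ratio divided by the control ratio gives the fraction remaining.

Finally, neither factor proves that this gene explains the defect, since other transcripts may be mis-spliced. Test close paralogues and seek the same phenotype with a non-overlapping morpholino.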